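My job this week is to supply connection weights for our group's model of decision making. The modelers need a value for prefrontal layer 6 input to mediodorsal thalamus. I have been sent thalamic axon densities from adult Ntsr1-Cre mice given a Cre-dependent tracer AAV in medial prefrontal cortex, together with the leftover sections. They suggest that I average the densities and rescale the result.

A Cre line's layer preference can change between cortical areas, so this average might not describe layer 6. Prefrontal reports conflict: GN220 can mark only a few layer 5a neurons that strongly innervate accumbens, whereas a line listed as GN209 marks mostly corticothalamic layer 6. Founder line is an untested explanation, so I will confirm ours and also check directly. I will immunostain the reporter, count cells by layer against calbindin, Ctip2 and FoxP2, and image accumbens beside thalamus. Unless layer 6 dominates, these densities cannot supply that weight.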